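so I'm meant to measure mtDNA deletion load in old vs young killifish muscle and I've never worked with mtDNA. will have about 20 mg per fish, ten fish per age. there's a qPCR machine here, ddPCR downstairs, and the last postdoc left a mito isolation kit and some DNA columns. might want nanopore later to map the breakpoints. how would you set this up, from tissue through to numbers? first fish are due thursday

I'd extract total DNA and compare mtDNA regions by ddPCR. Skip the mito kit, which loses material and may select against damaged mitochondria.

1. On Thursday, take the same muscle region from each fish, remove skin, and snap-freeze two 10 mg pieces. Store at -80°C, reserving one for nanopore.
2. Digest the other with proteinase K at 56°C, column-purify, and elute in 50 µl. Mix ages within batches.
3. Design 80 to 120 bp assays against your strain's sequence: a reference in 12S or 16S, two in the major arc (say ND4 and COX3), and a single-copy nuclear gene for copy number. Check for nuclear mtDNA copies by BLAST, and test primers by qPCR.
4. Duplex each arc assay with the reference, restriction-digesting outside the amplicons. Titrate from about 1 to 100 pg, since mtDNA easily saturates droplets. Run the nuclear assay separately with about 10 ng.
5. Calculate deletion fraction as 1 minus target/reference, average triplicates, and compare ages with each fish as one replicate.

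Loads below roughly 5 to 10% will be hard to resolve, and ageing muscle may fall below that. So also run long-range PCR on a few fish per age. Shorter products can go on nanopore to guide sensitive junction assays, but PCR favours them, so don't quantify from those bands.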